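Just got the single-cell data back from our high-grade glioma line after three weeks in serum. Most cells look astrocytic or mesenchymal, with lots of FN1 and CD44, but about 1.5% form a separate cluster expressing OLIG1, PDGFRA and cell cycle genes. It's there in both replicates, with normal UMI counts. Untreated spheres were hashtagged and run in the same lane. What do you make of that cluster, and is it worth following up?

It could well be real, since some glioma lines, notably H3K27M ones, keep rare cycling, OPC-like cells in serum. First exclude untreated sphere cells assigned the wrong hashtag. They shared the lane and would have that profile, and neither normal UMI counts nor replication excludes this.

- Compare the cluster's raw hashtag counts with other serum cells. Weak serum tags or substantial sphere tags suggest misassignment or doublets, so demultiplex more strictly.
- Cluster it with the spheres. Clean serum tags plus some serum-response expression favor real persisting progenitors, but overlap alone doesn't prove stray cells, as resistant cells can resemble untreated spheres.

If it survives, it is worth pursuing. Confirm by staining a fresh three-week serum culture for PDGFRA and EdU, counting several thousand cells. Then sort PDGFRA-high and PDGFRA-low cells into stem medium and compare sphere formation. Also keep some flasks in serum to week five, retaining floating cells at feeds. If spheres re-emerge, count them and profile them separately from the attached cells.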